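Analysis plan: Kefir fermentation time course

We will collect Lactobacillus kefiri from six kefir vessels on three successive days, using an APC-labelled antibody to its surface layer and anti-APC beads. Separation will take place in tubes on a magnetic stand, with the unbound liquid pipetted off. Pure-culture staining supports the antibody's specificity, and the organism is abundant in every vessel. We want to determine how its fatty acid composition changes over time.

Bacteria adhering to the target would reach the tube wall with it, survive rinsing and contribute their own fatty acids. We will therefore wash bead-bound cells free of serum and digest them in 0.25% trypsin-EDTA at 37 °C for 15 minutes before applying the magnet. This can shed attached species while retaining label and beads. Because it is unproven for this antigen and format, we will first compare digested and undigested aliquots by cytometry, plating and sequencing, reducing the exposure if target recovery declines. All samples will then receive identical treatment.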